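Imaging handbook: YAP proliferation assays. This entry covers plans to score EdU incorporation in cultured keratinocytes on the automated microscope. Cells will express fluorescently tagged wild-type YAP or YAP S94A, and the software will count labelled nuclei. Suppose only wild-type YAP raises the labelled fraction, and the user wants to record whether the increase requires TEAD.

1. Record only that the mutated region is needed. In MCF-10A mammary cells, S94A also associates less with serum response factor, and loses IL6 and mammosphere responses that TEAD depletion increases. Whether keratinocytes share this mismatch is not established, so test directly.

2. Keep YAP wild-type and compare TEAD shRNA with control shRNA, to test the partner itself. Targeting TEAD1, TEAD3 and TEAD4 together works in MCF-10A.

3. Confirm that CYR61 and ANKRD1 fall, to verify knockdown.

4. Image both shRNAs without added YAP, to catch baseline shifts.

5. If YAP still raises labelling, withhold the term "TEAD-dependent".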